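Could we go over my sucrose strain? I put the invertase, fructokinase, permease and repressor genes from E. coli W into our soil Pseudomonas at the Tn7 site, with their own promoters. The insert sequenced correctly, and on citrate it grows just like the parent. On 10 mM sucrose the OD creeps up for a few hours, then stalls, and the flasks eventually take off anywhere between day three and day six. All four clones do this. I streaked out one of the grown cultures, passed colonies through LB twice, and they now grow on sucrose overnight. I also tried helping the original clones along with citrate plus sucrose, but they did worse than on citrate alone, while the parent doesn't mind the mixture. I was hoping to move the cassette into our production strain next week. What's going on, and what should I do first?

Most likely the cassette makes sucrose toxic, and your late growers are suppressor mutants. The variable lag and inherited improvement point to mutation, while inhibition on citrate plus sucrose means that weak expression alone can't explain it. Hold off on transferring this version.

My first suspect is too much CscB permease activity, causing sucrose accumulation or membrane stress. Even a single copy can be too much once induced, since the promoters and CscR may behave differently in Pseudomonas. Try less permease, or none, before more CscA. Next is a buildup of fructose or sugar phosphates after cleavage, which would need CscK or downstream metabolism rebalanced.

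First, sequence the whole cassette from fast growers out of three or four independent flasks, ideally by whole-genome sequencing alongside an original clone. Repeated stops or frameshifts in one gene argue for removing it. Meanwhile, check that the fast growers now tolerate citrate plus sucrose, and start a version without cscB. An added transporter hurts in some hosts and is needed in others, so test whether yours grows on sucrose without it.

If the mutations are in the cassette, put that version into the clean parent. Overnight growth on sucrose without citrate inhibition makes either rebuild the one to transfer. If the mutations are only in the host, the cassette won't carry the fix, although the affected genes should suggest the bottleneck.

The fallback is to drop cscR and express cscA and cscK from a moderate constitutive promoter, trying a few weak ribosome binding sites for cscB if it proves necessary. Build and maintain everything without sucrose, so you don't select more suppressors before testing.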